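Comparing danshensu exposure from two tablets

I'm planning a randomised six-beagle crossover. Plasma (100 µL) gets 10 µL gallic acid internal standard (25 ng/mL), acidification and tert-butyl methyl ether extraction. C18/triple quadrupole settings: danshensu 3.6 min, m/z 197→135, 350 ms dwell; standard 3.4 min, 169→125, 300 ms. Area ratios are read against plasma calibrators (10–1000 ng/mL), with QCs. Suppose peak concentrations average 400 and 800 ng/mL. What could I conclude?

Let's start with the amounts. Our internal standard is equivalent to 2.5 ng/mL in plasma, so danshensu at its peak outweighs it 160- to 320-fold. With the peaks only 12 seconds apart, could danshensu register in the standard's channel? Assuming similar responses, even 0.1% leakage would matter if it fell within the integrated peak. But the precursors differ by 28 mass units and the products by 10, which quadrupoles separate easily. Collision-cell cross-talk mainly troubles transitions that share a product ion and switch quickly, and we have different products and long dwells. Our calibrators also contain the same standard and span both concentrations, so appreciable leakage would show as curvature. Injecting the top calibrator without standard would confirm its absence.

Next, could gallic acid come from the dogs? Just 0.5 ng/mL would lower a ratio by about 17%, but faking a twofold difference would take roughly 2.5 ng/mL extra with one tablet. Nothing given suggests that either tablet supplies it, and a common diet should affect both arms alike. We can check the ingredient lists and confirm that the standard's area stays steady after dosing.

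So, with passing QCs and adequate washout and sampling, we can take the result at face value: the second tablet gives about twice the peak danshensu concentration at the doses given. We should report the within-dog geometric mean ratio and dilute and reassay any samples above 1000 ng/mL. To claim twice the total exposure we need the AUCs, since faster absorption alone can raise a peak.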